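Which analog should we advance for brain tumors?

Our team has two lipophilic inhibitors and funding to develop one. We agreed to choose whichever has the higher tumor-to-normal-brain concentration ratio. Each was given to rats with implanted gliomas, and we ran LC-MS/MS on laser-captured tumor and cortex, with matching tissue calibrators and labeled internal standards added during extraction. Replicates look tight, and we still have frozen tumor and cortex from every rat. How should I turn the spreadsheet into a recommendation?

Best answer: The natural first move is to calculate both ratios and pick the larger. That could advance the wrong compound. Laser capture can under-measure each drug differently in tumor and cortex, even making the richer tissue look poorer. Your standards entered after dissection, so they cannot expose this, and tight replicates can share one bias.

Before choosing, make conventional homogenates from those same rats, trimming normal brain away from the tumors. Divide each captured concentration by its matching homogenate concentration, and take the geometric mean for each compound in each tissue. You will have four recovery factors, called f. Do not assume the analogs share them.

For each compound, calculate corrected ratio = raw tumor-to-cortex ratio × f(cortex) / f(tumor). Bootstrap whole rats through the calculation so that both factors' uncertainty reaches the comparison between compounds.

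Recommend a winner only if the corrected comparison supports one, remembering that bulk tumor only approximates the captured region. State which values were scaled. Until you have recovery evidence, your selection criterion remains unresolved.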